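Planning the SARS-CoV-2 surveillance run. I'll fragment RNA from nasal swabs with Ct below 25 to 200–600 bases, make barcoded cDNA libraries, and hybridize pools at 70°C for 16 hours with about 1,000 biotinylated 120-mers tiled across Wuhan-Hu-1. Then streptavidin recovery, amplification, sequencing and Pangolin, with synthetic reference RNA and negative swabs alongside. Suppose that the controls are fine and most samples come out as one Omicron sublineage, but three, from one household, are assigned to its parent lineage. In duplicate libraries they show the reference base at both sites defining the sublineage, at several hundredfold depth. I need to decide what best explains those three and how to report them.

Let's ask what separates the swabs from our positive control. The synthetic RNA matches the probes perfectly and Omicron does not, so a good control cannot show that variant fragments are captured equally well. Could we have lost the fragments carrying the two defining mutations?

One or two extra mismatches in a 120-base duplex lower its melting temperature by only a degree or two, roughly. About 1,000 probes also give us around fourfold tiling, and a fragment of 200–600 bases can be caught by neighbouring probes that miss the site altogether. Even severe capture failure would give us low coverage, whereas we see hundreds of reads with the reference base. To hide the mutations in a mixed infection, capture would have to favour the reference allele enormously at both sites. The other samples provide the comparison we need, because the same probes recovered those very mutations from them.

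Could the reference reads instead come from the synthetic control, by contamination or barcode misassignment? Duplicate libraries would not exclude contamination of the extract. But these swabs contain abundant virus, the negatives are clean, and enough Wuhan-like material to dominate both sites would also erase or dilute Omicron mutations across the genome. We would get a mixed or ancestral-looking sequence rather than a coherent Omicron parent.

The best explanation is that these three people really carry the parent lineage, plausibly through household transmission or a shared source. A parent can readily circulate alongside its descendant. We should report all three as the parent lineage Pangolin assigned, giving the software and data versions and noting that both sublineage-defining sites are reference at several hundredfold depth in duplicate libraries. We can flag them as one epidemiologically linked cluster, without claiming who infected whom. No probe redesign or resequencing is needed.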